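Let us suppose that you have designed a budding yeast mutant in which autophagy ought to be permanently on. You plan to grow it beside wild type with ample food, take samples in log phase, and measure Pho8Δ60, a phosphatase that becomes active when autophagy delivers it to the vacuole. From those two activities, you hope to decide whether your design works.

In well-fed, dividing yeast, constitutive autophagy can leave only a faint trace in this assay. Two similar numbers are therefore poor grounds for giving up.

So take both strains, with matching medium and construct type, at OD600 0.3, and give them 200 mM hydroxyurea for four hours. Carry untreated and nitrogen-starved samples along, and watch the OD. You are looking for the mutant to jump while wild type stays put. If both jump, the comparison is confounded.

We think growth normally thins out the activated enzyme. Yet the drug could also push a sensitized mutant into more autophagy, so the number cannot tell you the flux without it.

Is this sure to work? No. It works for Atg13-44A carried on a plasmid. The same allele, integrated and grown in YPD, shows no visible increase, and whether hydroxyurea would uncover one is unsettled. Other mutants need their own test.

Still, it costs an afternoon. Whenever the fed comparison is marginal, run the arrest, and write "no detectable induction under these conditions" only if both strains stay flat, growth slows and starvation works.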